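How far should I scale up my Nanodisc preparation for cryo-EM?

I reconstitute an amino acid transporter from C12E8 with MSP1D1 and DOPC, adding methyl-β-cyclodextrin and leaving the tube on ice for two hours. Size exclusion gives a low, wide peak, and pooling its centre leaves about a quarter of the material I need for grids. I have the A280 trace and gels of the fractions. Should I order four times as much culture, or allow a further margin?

Fix the assembly temperature before sizing the culture, because your present recovery may be needlessly low. DOPC is fluid on ice, but with cyclodextrin it forms fewer, less uniform discs in the cold. Detergent capture probably outruns lipid exchange. Scaling up would reproduce that broad population, and waiting longer is not a dependable remedy.

Prepare a 100 µl pilot at your current composition. Prewarm it for 5 minutes at 30 °C, mix in one mole of cyclodextrin per mole of total detergent all at once, and hold it at 30 °C for 10 minutes. Then spin at 100,000 × g for 20 minutes at 4 °C and run a cold, detergent-free column.

Pool the fractions where transporter and scaffold coelute ahead of empty discs, and check that the transporter still functions. Divide the amount needed for grids by the fraction of input recovered to get your required starting amount. Allow 15 minutes for millilitre batches.

The temperature evidence comes from empty discs, so measure your own gain against an iced aliquot before ordering anything.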